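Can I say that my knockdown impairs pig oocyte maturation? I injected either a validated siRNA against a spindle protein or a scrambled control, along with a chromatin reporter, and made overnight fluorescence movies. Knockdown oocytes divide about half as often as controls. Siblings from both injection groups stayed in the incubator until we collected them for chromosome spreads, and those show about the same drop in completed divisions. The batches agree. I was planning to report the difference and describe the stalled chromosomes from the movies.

Yes, go ahead. An arrest seen only in movies would need more work, because a knockdown can make oocytes less tolerant of imaging, and filming the controls the same way would not cancel that. You would then have to score both groups unfilmed.

Your siblings collected for spreads already supply that comparison. They matured in the incubator and show a deficit of similar size, so filming is not needed to produce it. Report the control-minus-knockdown difference with a confidence interval that accounts for batch, include the spreads, and use the movies to describe chromosome behavior. No additional groups are required.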